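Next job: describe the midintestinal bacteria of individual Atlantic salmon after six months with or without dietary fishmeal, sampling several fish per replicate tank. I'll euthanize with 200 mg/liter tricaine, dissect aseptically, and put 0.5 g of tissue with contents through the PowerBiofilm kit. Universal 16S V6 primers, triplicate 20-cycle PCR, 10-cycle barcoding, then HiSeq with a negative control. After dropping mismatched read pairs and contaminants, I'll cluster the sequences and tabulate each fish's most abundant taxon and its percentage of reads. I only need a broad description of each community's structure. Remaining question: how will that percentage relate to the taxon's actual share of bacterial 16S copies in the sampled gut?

I'm comparing read share with the share of 16S copies, so differences in copy number per genome don't enter into it. What matters is whether the workflow substantially changes the proportions of those copies.

Could a chance artifact create a dominant taxon? An early PCR jackpot would need very few starting templates and would have to survive pooling of three separate reactions. Salmon gut can be low in bacteria, but half a gram including contents makes that extreme unlikely, and the negative control helps expose samples dominated by reagent DNA. V6 is short enough for paired reads to overlap, so discarding mismatches removes most sequencing errors, and clustering absorbs most remaining variants. I can't see these effects supplying the tens of percentage points needed to invent dominance.

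I also wonder about nonbacterial templates, especially chloroplast DNA if plant ingredients replace the fishmeal. These could take a sizeable share of raw reads, but they are recognizable by taxonomy. My contaminant removal should cover chloroplast, mitochondrial and host sequences before I calculate percentages, so their main cost is depth, which HiSeq supplies generously.

Finally, lysis and primer matching differ between taxa, and triplicate PCR won't average that away. Bead beating with chemical lysis and a moderate cycle number limit the distortion. It could still shift percentages or swap two closely ranked taxa, but turning a minor member into an overwhelming one would take a severe bias that nothing here particularly suggests.

I therefore expect the top taxon's percentage of cleaned reads to be a reasonable approximation of its share of bacterial 16S copies in that sample. A taxon with most of the reads very probably does dominate those copies. That is adequate for broad community structure, so I'll proceed, report approximate relative abundances and treat near ties as ties.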